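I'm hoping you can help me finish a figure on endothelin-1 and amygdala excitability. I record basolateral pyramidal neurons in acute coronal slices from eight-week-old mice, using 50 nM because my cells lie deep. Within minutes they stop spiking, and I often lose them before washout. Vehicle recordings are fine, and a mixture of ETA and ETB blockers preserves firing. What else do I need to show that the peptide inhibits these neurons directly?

You need to repeat the experiment at about 200 pM, which is 250 times lower. At 1 nM or more, endothelin-1 constricts the vessels within amygdala slices, and recordings become unstable and lose their spikes, probably through tissue movement. Your silent cells may reflect that disturbance or injury. Your controls cannot tell, because vehicle leaves vessels alone and the blockers protect vessels as well as neurons.

1. Prepare a 100 nM working solution by serial dilution. Per 50 mL of bath, use 25 µL for 50 pM, 50 µL for 100 pM and 100 µL for 200 pM.
2. Take an unexposed slice for every concentration. Photograph a large vessel close to your cell at baseline and throughout application. Reduce the dose if the vessel tightens or the field moves.
3. Select the highest concentration at which vessels are unaffected and series resistance remains within 15% of baseline for 30 minutes. This choice matters most. Do not exceed it to reach deep cells or strengthen the figure.
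4. Deliver 500 ms steps from 0 to 500 pA, and compare firing frequency and threshold current with time-matched vehicle recordings. Look for partial suppression, with cells still spiking when driven hard enough.
5. Redo the receptor tests at this concentration. ETB is the likely mediator, and knocking it down in neurons would best address direct action. For pharmacology, use 2 nM BQ-788 for ETB and 1 nM BQ-123 for ETA, each with and without peptide. BQ-788 can raise firing on its own, which could pass for a rescue.

Keep the vessel imaging even if 200 pM seems to work immediately. Support for that limit is slim and largely qualitative, and concentrations between 200 pM and 1 nM have not been characterized. Also avoid describing your 50 nM cells as killed, since silence alone does not establish death.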